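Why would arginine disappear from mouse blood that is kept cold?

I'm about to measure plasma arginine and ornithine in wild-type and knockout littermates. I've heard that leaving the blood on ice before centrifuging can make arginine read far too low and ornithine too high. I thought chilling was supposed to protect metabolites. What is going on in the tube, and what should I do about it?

The probable explanation is arginase. It is present in mouse plasma and converts arginine to ornithine, which would account for one falling as the other rises. Cooling slows enzymes without necessarily stopping them.

The pattern itself is striking. Some samples kept as whole blood on ice for about two hours come out below 20 µM arginine and above 150 µM ornithine. Plasma separated and frozen promptly from fasted C57BL/6J or apoE-deficient mice averages around 70–115 µM arginine and 60–85 µM ornithine. The hold is the likely cause but isn't proven, as the animals, hemolysis, freezing or the assay run could contribute too.

You don't need to settle the mechanism to act. Collect into EDTA, centrifuge each tube the moment you have it, quick-freeze the plasma and put it at −80°C. Adopt the whole routine before changing any part. It should keep you clear of the extreme pattern, even if small losses remain.

If you can't avoid a wait, test it first:

1. Take blood from several mice of each genotype and divide each draw in two.
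2. Spin one half immediately. Keep the other on ice for the longest wait you would allow, then spin it.
3. Note any hemolysis, and quick-freeze each plasma right after its own spin.
4. Assay all the halves together.
5. Examine each pair, because an average can hide a few badly affected samples. Lower arginine with higher ornithine in the held half confirms a handling artifact. If both halves are extreme, look to the animal, the draw or the assay.

For blood that has already waited, screening for very low arginine with high ornithine catches the worst tubes but misses partial losses. Validate against promptly processed samples or collect again instead of applying a correction factor.

Allow a wait, even a short one, only if its effect in each pair is small beside the genotype difference you are looking for.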